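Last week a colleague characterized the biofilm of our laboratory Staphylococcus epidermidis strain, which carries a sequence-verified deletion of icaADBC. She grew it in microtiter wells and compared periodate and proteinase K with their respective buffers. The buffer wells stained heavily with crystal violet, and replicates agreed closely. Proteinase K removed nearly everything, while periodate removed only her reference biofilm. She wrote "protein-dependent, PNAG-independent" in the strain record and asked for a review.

The customary reading takes protease sensitivity plus periodate resistance to mean a protein matrix, and its flaw is that periodate can leave a PNAG-dependent biofilm standing. In a strain that makes PNAG (poly-N-acetylglucosamine), a matrix needing both components may then be labelled as protein alone, however well the reference responds. Such strains call for dispersin B, which cleaves the polymer. Experience varies, with some labs finding no resistance, so anyone typing producers should check by running the two reagents side by side.

Her strain, however, has lost icaADBC, which encodes the machinery for making PNAG. There is no hidden PNAG contribution to uncover, and the review can follow the ordinary steps.

1. Check the starting biomass. Detachment means little near background, but her buffer wells were heavily stained.

2. Check the protease conditions. Washed biofilms should receive proteinase K at 100 µg/ml in 20 mM Tris, 100 mM NaCl, pH 7.5, for two hours at 37°C.

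3. Check the periodate conditions. Parallel wells should receive 10 mm sodium metaperiodate, meaning 10 millimoles per litre, in 50 mM acetate, pH 4.5, for the same time at the same temperature.

4. Check the controls. Each reagent needs its own buffer comparison so that losses from pH or handling are not credited to it. She included both.

5. Subtract the blank from the crystal violet absorbances and express percentage removal as 100 × (1 − treated/control).

6. Weigh removal against replicate variation. Nearly complete loss with closely agreeing wells is clear evidence that protein holds this biofilm together.

Her entry is correct. The protease establishes dependence on protein, and the deletion establishes independence from PNAG, so neither dispersin B nor an antibody blot is needed. She should file the medium and incubation time with the result, since matrix composition changes with growth conditions, and carry on.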